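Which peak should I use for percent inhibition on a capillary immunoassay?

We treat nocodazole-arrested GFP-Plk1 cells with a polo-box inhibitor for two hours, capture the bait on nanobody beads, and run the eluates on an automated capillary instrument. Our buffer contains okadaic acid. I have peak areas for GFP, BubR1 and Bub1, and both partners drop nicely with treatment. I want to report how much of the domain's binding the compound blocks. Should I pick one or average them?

Use neither, because averaging preserves a bias they share. Both need docking sites phosphorylated by Cdk1, which Plk1 helps activate. Probably through that feedback, their recovery can fall by a third to over half without any competition, despite nocodazole and okadaic acid.

Switch to PBIP1/CENP-U, which Plk1 primes itself.

1. Confirm that your antibody detects its slow-migrating, phosphorylated form and that your capillaries resolve it. Otherwise, use a gel.
2. Divide that peak's background-subtracted area by the bait area to get R. Then F = R(compound)/R(vehicle), and apparent inhibition is 1 − F.
3. Repeat with a compound-resistant bait, verified in vitro to bind phosphopeptide despite the inhibitor. F559D suits the allosteric pocket between W410 and F559, while other sites need other mutations. F should stay near 1, and any loss from fully resistant bait is indirect or off-target.
4. Run the inputs too, since resistant bait can maintain priming that wild-type cells lose. If phosphorylated PBIP1 declines, reduce the dose or time.

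The evidence is narrow and labs report mixed results, so run BubR1 on the resistant bait to see whether your cells show the problem.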